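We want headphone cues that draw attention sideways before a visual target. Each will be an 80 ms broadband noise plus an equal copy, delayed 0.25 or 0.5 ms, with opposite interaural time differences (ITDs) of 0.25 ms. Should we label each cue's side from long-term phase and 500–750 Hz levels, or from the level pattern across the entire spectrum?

Your first option lets a part stand for the whole. That works when the parts agree, but otherwise the answer depends on which you pick. Time averages can likewise conceal moments that matter disproportionately.

The low band favors the lag at both your delays, but at 0.5 ms other bands oppose it. You would mislabel that cue, exchanging valid and invalid trials, and an attentional benefit could look like a cost.

Take the second option. At 0.25 ms, where delay equals ITD, the lag-side ear is never weaker, and listeners favor the lag. At 0.5 ms the level differences alternate and the lead dominates. Even the overlap pulls toward it despite neutral average phase, probably through emphasis on ITDs while within-band envelopes grow. Label the shorter-delay cue by its lagging side and the longer by its leading side.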